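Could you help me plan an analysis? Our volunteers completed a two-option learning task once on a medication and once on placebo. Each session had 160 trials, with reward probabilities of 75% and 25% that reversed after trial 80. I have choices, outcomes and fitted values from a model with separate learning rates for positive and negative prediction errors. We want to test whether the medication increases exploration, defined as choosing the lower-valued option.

Your score would also rise if the medication only strengthened habit. After reversal, the lower-valued option is usually the former favourite, whose pull can outlast relearning by dozens of trials. Neither your two learning rates nor a late window removes that. Here is my plan.

1. Identify each session's pre-reversal favourite and extract pre-choice values, Q.
2. Compare conditions at the pre-reversal plateau, where habit supports the better option. This is your cleaner exploration measure.
3. After reversal, score trials separately according to which option is valued lower, giving both denominators. Extra choices of only the former favourite, especially through repeated losses, point to habit or slow relearning.
4. Fit whole sessions with P(old) = logistic(βΔQ + κΔH), taking differences as old minus new. Each option's H starts at zero and moves a fitted fraction η towards 1 when chosen and 0 otherwise. Cross-validate hierarchical models in which medication changes β (consistency), κ (habit) or learning rates.
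5. Since this approach is unvalidated, rerun everything on simulated habit-only and randomness-only effects. If they look alike, report a "lower-value choice rate" with both interpretations.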